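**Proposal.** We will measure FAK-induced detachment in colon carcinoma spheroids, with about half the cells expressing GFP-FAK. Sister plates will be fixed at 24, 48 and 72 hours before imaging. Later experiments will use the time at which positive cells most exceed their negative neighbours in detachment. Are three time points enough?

**Review.** Phototoxicity is no concern, as imaging follows fixation. However, the reference is exposed to the treated group, and any response it shares is lost from the contrast. Tension sensors show how far this can go: their supposedly force-free controls can read higher than the sensor, implying negative tension.

Your negative neighbours might likewise outrun the positives. In squamous carcinoma spheroids, largely qualitative evidence places most escapers among negatives, possibly through a neighbour effect. If colon cells behave similarly, you could discard the most responsive time.

Because this baseline could reverse the apparent effect, test it before adding times. Include separate reporter-only spheroids at each fixation, matched for size and transfection efficiency. Calculate test-minus-control detachment for all, positive and negative cells. The last contrast should show whether my suspicion holds, and the first should set your schedule.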